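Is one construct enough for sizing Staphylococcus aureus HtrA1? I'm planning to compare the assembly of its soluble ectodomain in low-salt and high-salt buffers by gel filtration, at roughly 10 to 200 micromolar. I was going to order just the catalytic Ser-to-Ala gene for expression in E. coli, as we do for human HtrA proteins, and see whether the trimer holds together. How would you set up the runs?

A sizing trace describes the exact protein you inject, and an inactive protease need not assemble like its active parent. The Streptococcus pneumoniae HtrA ectodomain shows this clearly. Its wild type runs as a monomer, yet its catalytic S234A mutant runs as hexamer and monomer with no substrate added. Whether S. aureus HtrA1 has a similar mismatch is an unanswered question, so order both genes.

I would also let go of the trimer. It is a sensible expectation for your human proteins, but the wild-type HtrA1 ectodomain can be purified and elutes as a monomer. It might associate at higher concentrations or in a different buffer, which your series can test.

1. Express and purify wild type and mutant with identical boundaries and tags.
2. Check that the wild type is active and still full length. Run a gel of the eluted fractions too, so that you don't mistake fragments for a smaller assembly.
3. Equilibrate one column in the low-salt buffer and calibrate it.
4. Run both proteins at matched loads, for example 10, 50 and 200 micromolar, keeping the injection volume fixed.
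5. Repeat the calibration and the paired runs in high salt. Agreement in one buffer doesn't guarantee agreement in the other.
6. Put each collected peak back over the column to see whether it regenerates the others.
7. Use light scattering or analytical ultracentrifugation for any peak whose mass is unclear.

If an earlier peak appears only with the mutant, you can search it for bound peptides by mass spectrometry, then strip, refold and resize the protein with and without substrate. Treat that as exploration, since there is no assurance it will make the mutant behave normally.

Where the traces agree, go ahead and use the mutant for assembly measurements under those conditions. Where they disagree, give the wild-type result as your construct's resting state.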